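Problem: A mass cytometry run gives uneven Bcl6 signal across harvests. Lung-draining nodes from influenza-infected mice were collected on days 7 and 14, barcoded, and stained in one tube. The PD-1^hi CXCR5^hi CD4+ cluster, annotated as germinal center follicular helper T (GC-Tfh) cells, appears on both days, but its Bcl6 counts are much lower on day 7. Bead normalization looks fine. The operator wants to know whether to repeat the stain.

The annotation is the likely fault. Cells acquire this surface profile before GCs form, when their Bcl6 is still intermediate, and the same gate is far brighter once GCs mature. Apply identical gates across days and compare mean Bcl6 counts as (high − naive) / (intermediate − naive), using PD-1+ CXCR5+ cells as the intermediate reference. Expect about 1 early. Keep the GC-Tfh annotation only where this clearly exceeds 1 and B cell counts and histology demonstrate GCs. Reports vary between groups, so confirm the pattern in an independent cohort.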